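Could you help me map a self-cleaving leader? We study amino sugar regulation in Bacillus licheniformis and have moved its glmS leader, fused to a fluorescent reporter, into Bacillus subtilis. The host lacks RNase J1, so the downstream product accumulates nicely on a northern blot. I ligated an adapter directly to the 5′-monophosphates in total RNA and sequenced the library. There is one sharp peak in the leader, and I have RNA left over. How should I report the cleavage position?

Most people would annotate the bond just before the peak, but that is probably two nucleotides too far downstream. The ribozyme leaves a 5′-hydroxyl, which your adapter cannot join. With this host's own glmS RNA, an unidentified activity removes two nucleotides and exposes a monophosphate. The first nucleotide after the cut, +1, is therefore nearly blank, and the reads collect at +3.

Provisionally move your coordinate 2 nt upstream. Applying that shift to a foreign leader is an inference, so test it:

1. Split your remaining RNA, treat half with T4 polynucleotide kinase and ATP, and prepare both libraries. The treated half should gain a peak at +1.
2. Confirm that end by end-enriched sequencing with cDNA circularization, which works regardless of phosphorylation.
3. Put the reporter in a strain lacking the four known 3′ exonucleases, dephosphorylate the RNA, and map 3′ ends. The upstream fragment should stop immediately before +1.

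Report the bond where the two original ends meet. Do not assume the same offset in B. licheniformis itself.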